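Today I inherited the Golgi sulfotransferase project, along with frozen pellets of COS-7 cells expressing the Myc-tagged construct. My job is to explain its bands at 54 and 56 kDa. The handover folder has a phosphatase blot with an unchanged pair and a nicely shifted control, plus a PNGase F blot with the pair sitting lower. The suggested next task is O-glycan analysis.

I can't find a lane that received both enzymes, so I can't drop phosphorylation yet. That control proves activity, but the N-glycans could still be shielding a phosphate or masking its shift. I don't know how common that is, but it's cheap to check.

I'll lyse without phosphatase inhibitors, block proteases, denature, and add NP-40. Four matched tubes will get nothing, phosphatase, PNGase F, or PNGase F and then phosphatase. If only the last gives one band containing both signals, phosphate becomes my leading explanation. The O-glycans can wait for that blot.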